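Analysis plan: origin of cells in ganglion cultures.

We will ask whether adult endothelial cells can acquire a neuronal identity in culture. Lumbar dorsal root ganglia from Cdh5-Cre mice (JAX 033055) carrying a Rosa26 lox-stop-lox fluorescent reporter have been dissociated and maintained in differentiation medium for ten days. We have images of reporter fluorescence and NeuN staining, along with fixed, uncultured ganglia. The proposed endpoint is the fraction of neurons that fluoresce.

Fluorescent neurons will not be scored as converted endothelium. This driver already marks nearly all dorsal root and nodose neurons, probably through transient embryonic activity, although sympathetic stellate neurons escape. Because that evidence involves a single allele, we will first count reporter-positive cells among NeuN-positive cells in uncultured ganglia from several adults, with vessels as positive controls. We will then repeat the cultures using the same reporter with Tie2-Cre (JAX 008863), which marks endothelium and blood lineages but spares dorsal root neurons, and confirm that neurons start out unlabeled.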